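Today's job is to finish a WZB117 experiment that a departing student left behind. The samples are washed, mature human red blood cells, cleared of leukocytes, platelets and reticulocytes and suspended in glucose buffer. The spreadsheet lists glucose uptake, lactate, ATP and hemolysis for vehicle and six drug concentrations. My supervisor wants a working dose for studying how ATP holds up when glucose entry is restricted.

Could the drug be lowering ATP through respiration? In activated CD4+ T cells I would worry, since oxygen consumption can fall at doses far below those that stop glycolysis. Not every lab sees that, so respiring cells call for checking both pathways across doses.

Mature red cells have no mitochondria, however, and make their ATP by glycolysis. There is no respiratory supply to lose. I will pick the lowest concentration that strongly reduces uptake and lactate without extra hemolysis, then compare its ATP values with vehicle as usual.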